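A tag becomes part of a molecule and can alter its behaviour while routine checks look fine.

In budding yeast, internal proteins carrying the blue tag mTagBFP2 sometimes show a false ring at the cell surface, for unknown reasons. Their internal signal can look normal throughout.

In bacteria, some exported proteins reach host cells efficiently only when a reporter is on one particular end, possibly because it otherwise hides a signal. Relatives can prefer opposite ends. Both cases show that making a fusion doesn't validate it.

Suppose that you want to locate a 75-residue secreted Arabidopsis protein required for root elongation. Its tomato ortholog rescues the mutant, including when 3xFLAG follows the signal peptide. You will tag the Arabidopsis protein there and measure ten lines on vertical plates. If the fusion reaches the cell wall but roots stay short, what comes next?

| Earlier cases | Root experiment |
|---|---|
| Blue tag or reporter | 3xFLAG |
| Normal internal signal | Arrival at the wall |
| Relatives preferring opposite ends | Orthologs that may differ in tolerance |

The match is one of pattern, since here delivery succeeds and activity is in doubt. More lines could waste a generation on a dead construct.

In fungi, an identical tag can spare one small secreted protein and disable its interchangeable ortholog. Suspect that here, and test whether the untagged Arabidopsis gene restores root length from the same vector. If so, try a shorter tag and another position, accepting that neither may work. Retain the tomato fusion for imaging, report it as a surrogate, and verify the location by blotting wild-type fractions for native protein, with compartment markers and a cell-rupture control.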